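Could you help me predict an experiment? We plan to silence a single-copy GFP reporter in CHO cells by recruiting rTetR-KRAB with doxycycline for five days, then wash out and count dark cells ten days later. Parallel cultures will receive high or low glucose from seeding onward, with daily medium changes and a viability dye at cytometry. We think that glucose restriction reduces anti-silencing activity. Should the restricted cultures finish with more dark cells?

Dead cells could pass for silenced ones, but your viability dye lets you exclude them.

I'm more concerned that the diets differ during recruitment. A condition applied while a state is forming can alter its depth, so groups may enter the persistence test unequal. If restriction weakens your initial repression, you could see fewer dark cells and wrongly blame memory. If it slows division, silencing could instead appear more durable. I can't predict the net direction.

Fission yeast shows why the pathway argument isn't enough. Low glucose and deletion of the glucose receptor Git3 both lower the anti-silencing factor Epe1 and increase spreading at a native boundary. Yet both weaken TetR-Clr4-SET silencing of tetO-gfp+ before release, which deleting Epe1 does not. The cause is unknown, and for CHO cells this is only grounds for suspicion.

To settle it, run cytometry on day five, before washout. Fix the dark gate at the 99th percentile of GFP-negative cells, and compare full distributions between diets, alongside an unrecruited control. If they match, calculate final over initial dark fraction, and compare by doublings as well as days. If they differ, that ratio won't make the starting chromatin equivalent, so report altered initial silencing and leave the effect on memory open.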